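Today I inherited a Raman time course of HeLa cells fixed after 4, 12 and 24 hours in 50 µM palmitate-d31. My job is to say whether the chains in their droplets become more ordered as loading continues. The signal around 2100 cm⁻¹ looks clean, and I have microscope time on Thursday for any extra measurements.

I need standards that reach the ordered end, where the 24-hour droplets probably sit. Mixing labeled palmitate with oleic acid is tempting, but no ratio is known to reproduce that shape. DPPC-d62 diluted with DOPC covers almost everything I should see.

On Thursday I'll record dried spots containing zero to eight parts DOPC per part DPPC-d62. After normalizing, I'll interpolate between them and fit every droplet, with background terms, for its equivalent ratio. A falling ratio means increasing order. I expect late droplets near pure DPPC-d62, and I'll flag any beyond it.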